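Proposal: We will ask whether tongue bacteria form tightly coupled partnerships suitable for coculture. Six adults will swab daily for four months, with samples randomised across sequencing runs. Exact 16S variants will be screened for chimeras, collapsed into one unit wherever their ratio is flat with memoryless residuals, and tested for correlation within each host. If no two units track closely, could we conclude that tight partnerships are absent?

Review: Run effects are the obvious threat to a long series, but randomisation keeps them from masquerading as trends.

My concern is that the evidence used to define an individual is also the evidence sought for a partnership. Whenever close agreement is taken to mean identity, the best coordinated pairs vanish before anyone tests them.

Here, two species that follow each other within counting noise, probably through dependence or a common microhabitat, would become one unit. The pipeline could therefore produce the negative result by itself, and discard your best coculture candidates. A positive result would be doubtful too. Copies within a genome may drift in ratio if resident strains carry them in different proportions, and would survive as apparent partners.

The conclusion would not follow. A flat, memoryless ratio cannot establish that variants occupy one cell, and autocorrelation cannot exclude it. Please use correlation, in both counts and proportions, only to shortlist pairs. Classify each sequence against a curated oral database, then record its best full-length match in whole genomes of both assigned taxa and their relatives.

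Collapse a tightly covarying pair when one genome contains both exactly, at separate loci. Analyse close variants both ways if no genome has both. When each matches a different taxon and differs from the other's genomes far more than copies usually do, about 1% or less, keep them separate however flat the ratio. Report those pairs as possibly interacting or sharing a habitat, and take them into coculture.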